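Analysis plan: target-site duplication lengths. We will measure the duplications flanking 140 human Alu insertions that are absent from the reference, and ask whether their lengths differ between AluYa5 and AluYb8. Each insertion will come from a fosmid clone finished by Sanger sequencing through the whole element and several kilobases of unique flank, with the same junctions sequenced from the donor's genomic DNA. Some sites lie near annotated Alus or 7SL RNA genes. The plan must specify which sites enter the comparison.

Include all 140 insertions, whatever annotation lies beside them.

Location matters when a human Alu insertion is inferred from mapped reads. Candidates near 7SL annotations are then often false, on the evidence of PCR without a matched comparison, and inspection of alignments shows read pairs mimicking insertions beside reference Alus. Here each element is read from end to end in its own flanks, and its junctions are also present in the donor's DNA. No entry depends on where an aligner placed a repetitive read or on the spacing of a pair. Dropping sites by proximity would only discard real insertions.

For each clone, align the filled allele to the empty reference site. Record the length of the direct repeat that appears on both sides of the element but only once at the empty site. Assign the subfamily from the element's diagnostic positions. Report the median and interquartile range for each subfamily, and compare the two distributions with a two-sided Wilcoxon rank-sum test on the full set.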